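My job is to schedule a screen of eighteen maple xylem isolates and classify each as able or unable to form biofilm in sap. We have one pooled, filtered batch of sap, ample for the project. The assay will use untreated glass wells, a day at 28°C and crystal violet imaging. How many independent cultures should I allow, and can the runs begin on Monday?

Variation between sap collections would normally drive the replication, but a single pool removes that. Every replicate will, however, share the same artificial substitute for the place where these organisms settle. Repetition averages out scatter and leaves a shared handicap intact. Bare glass can support very little biofilm in sap, probably because it lacks the cellulose of a vessel wall, so I could reproducibly label good colonizers as unable. The evidence comes from one strain, and I can't tell which of mine would be affected.

The surface has to be tested before I fix the numbers, so Monday goes to making a carboxymethyl cellulose–dopamine coating. That takes one day of coupling, two days of dialysis against 1% NaCl and three against water, then freeze-drying and an overnight coating at 37°C. I'll reserve two weeks, including a pilot with a few isolates on 0, 5, 10 and 20 mg/mL coatings in sap and rich medium, with growth readings and cell-free blanks. I'll pick the coating that best separates cultures from blanks. Then I'll book three independent cultures per isolate, more if the pilot is noisy, and image at least ten fields on both coated and bare glass before calling any isolate negative.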